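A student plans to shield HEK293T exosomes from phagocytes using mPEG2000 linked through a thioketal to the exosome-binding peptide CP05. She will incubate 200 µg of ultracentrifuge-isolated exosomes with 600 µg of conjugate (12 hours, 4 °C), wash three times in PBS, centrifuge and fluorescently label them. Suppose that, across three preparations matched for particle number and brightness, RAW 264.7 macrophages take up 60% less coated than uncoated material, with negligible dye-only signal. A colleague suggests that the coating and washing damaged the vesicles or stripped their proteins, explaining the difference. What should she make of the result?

The comparison turns on what the coated vesicles experienced besides gaining PEG. If the uncoated ones skipped the incubation and washes, handling effects won't automatically cancel. However, twelve hours at 4 °C and PBS washes are mild, and CP05 binds CD63 noncovalently, without solvent or reactive chemistry. Washing can remove loosely adsorbed proteins, but it won't extract integral proteins or the phosphatidylserine that macrophages recognise. Repeated pelleting mostly causes particle loss, which she has matched for, and aggregation, which tends to increase macrophage uptake. To explain a 60% fall, handling would have to remove much of the recognition signal from vesicles that had already been ultracentrifuged, and that seems unlikely.

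Labelling after coating is another difference, since PEG could hinder dye incorporation or leftover conjugate could carry dye. But the coated particles would need to be about 60% dimmer, or most of their label would need to sit on something else. Matched brightness addresses the first possibility, three washes should remove most of this small, soluble conjugate, and the dye-only control argues against dye aggregates.

She should read the result as good evidence that the coating reduces uptake by RAW 264.7 cells, most likely because PEG hinders protein adsorption and receptor contact. If her uncoated sample wasn't already processed in parallel, a mock-treated sample with a size distribution check would answer her colleague directly, and I'd expect the reduction to persist.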